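A brain histologist would naturally assume that a dividing cell stained for NG2 is a precursor of myelin-making cells. Yet dividing microglia, the brain's immune cells, can stain too. Irradiation makes more of them divide, so the precursor count is especially inflated in treated tissue.

A mouse geneticist might similarly trust a GFAP-CreER line to delete genes in glia. One such line also acts in a few cells lining skin blood vessels, where certain combinations of deletions cause vascular cancers. Surveys miss these cells unless they include a vessel stain.

In both cases, a marker's reputation rests on where people have looked, and it takes an independent label to reveal its full reach.

**Exercise**

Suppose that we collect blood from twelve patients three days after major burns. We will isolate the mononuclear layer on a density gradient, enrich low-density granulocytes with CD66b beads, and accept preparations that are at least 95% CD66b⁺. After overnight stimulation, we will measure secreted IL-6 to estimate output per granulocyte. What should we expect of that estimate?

**Solution**

Like NG2 and GFAP, CD66b is being asked to define a population alone, in conditions where other lineages may carry it. The purity test cannot expose them, because it uses the marker that selected them.

There is a particular candidate. In sepsis, CD66b selection from this layer can recover CD66b-low CD14⁺CD15⁻ monocytic cells with the CD66b-high granulocytes, and both count as CD66b⁺. They correspond to the microglia and the vessel cells. Since stimulated monocytes can secrete abundant IL-6, our estimate may be too high. The sepsis evidence is limited, however, and in burns this is only a suspicion.

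To settle it, stain every sample before and after selection for viability, CD66b, CD14 and CD15. Keep monocytes within the scatter gate, set positivity with fluorescence-minus-one controls, and plot CD66b against CD14 on live singlets. Image double-positive events to exclude monocytes stuck to neutrophils. If a monocytic population is present, report its share and measure IL-6 from sorted CD66b-high CD14⁻ cells.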